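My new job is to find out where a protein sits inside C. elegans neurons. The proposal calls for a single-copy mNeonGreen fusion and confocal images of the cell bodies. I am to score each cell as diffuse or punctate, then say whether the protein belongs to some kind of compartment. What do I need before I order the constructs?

The tag is what catches my eye: mNeonGreen makes foci unaided in some worm neuronal cell bodies. One copy gives weaker foci than overexpression, but doesn't abolish them, so I could end up scoring the tag. Monomeric EYFP alone stays diffuse, and I'll order that fusion, with A206K confirmed. If we also make the mNeonGreen version, I'll compare it across many cells with the bare tag, matching promoter, expression, neurons and age. I'll call its puncta possible artefacts until monomeric EYFP or staining of the untagged protein shows them too.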